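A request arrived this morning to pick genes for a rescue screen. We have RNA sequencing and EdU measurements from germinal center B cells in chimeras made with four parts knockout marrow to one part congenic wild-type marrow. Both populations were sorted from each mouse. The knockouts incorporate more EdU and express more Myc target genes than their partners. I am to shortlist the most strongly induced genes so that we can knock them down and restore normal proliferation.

The four-to-one input catches my eye, because the cells serving as normal probably matured surrounded by knockouts. If they lost access to T cell help, their Myc targets and division could both fall. My supposedly induced genes might then be at ordinary levels in the knockout.

Before ranking anything, I want parallel knockout and wild-type-littermate chimeras in similar numbers, sharing the congenic marrow pool, allotype arrangement, ratio, dose and immunization. For EdU and for each gene, I will contrast knockout with littermate cells, and separately contrast the congenic cells from the two groups. Mice will be my replicates and experiments my blocks.

Genes raised in the first comparison go on the shortlist, provided knockout proliferation really rises. Genes that merely fall in the second describe the neighbors' response. A control-corrected paired fold change would pool both classes, so I will not rank on it.

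Deprivation of help is only a hypothesis here. I will look for a reproducible neighbor shift, inspect its confidence interval and see whether it weakens when knockouts are the minority.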